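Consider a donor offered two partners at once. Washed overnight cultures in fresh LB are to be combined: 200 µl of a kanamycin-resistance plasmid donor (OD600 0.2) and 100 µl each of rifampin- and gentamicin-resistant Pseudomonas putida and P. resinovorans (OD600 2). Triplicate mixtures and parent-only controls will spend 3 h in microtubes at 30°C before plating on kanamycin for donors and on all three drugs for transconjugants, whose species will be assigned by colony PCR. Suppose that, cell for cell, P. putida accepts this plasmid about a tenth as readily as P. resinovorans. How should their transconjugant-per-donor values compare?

The plasmid starts in a donor population outnumbered about ten to one, since your volumes and densities give roughly one donor to five of each recipient. Both species therefore meet the same donors about equally often, allowing for modest differences in cells per OD unit. At ordinary liquid-mating frequencies, only a small fraction of either acquires the plasmid, so neither runs out or appreciably deprives the other of donors.

Once inside a recipient, the plasmid can be copied by growth, lost or passed on. Unequal growth or survival could distort the comparison, but erasing a tenfold gap would take more than three extra doublings by P. putida transconjugants. These are stationary-phase cells starting at a combined OD600 of about 1.1 in poorly aerated tubes, so I would expect roughly one or two doublings at most, little death, and a smaller difference between species. Donor growth changes both values equally because they share a denominator. Onward transfer should also be minor, since new transconjugants are scarce compared with donors and have little time to act.

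At plating, with both recipients resistant to rifampin and gentamicin, the three drugs remove donors and plasmid-free recipients while retaining both kinds of transconjugant. Your parent-only controls will reveal resistant mutants or breakthrough, and drug inhibition of the donor should limit further mating on the plate. The last place to lose information is colony picking. Only about one colony in eleven should be P. putida, so twenty picks could miss it, while a hundred, taken regardless of size, should include about nine.

You should expect P. putida to give about a tenth as many transconjugants per donor as P. resinovorans. Multiply total transconjugants per donor by each species' PCR fraction, which should be near 9% and 91%, respectively.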